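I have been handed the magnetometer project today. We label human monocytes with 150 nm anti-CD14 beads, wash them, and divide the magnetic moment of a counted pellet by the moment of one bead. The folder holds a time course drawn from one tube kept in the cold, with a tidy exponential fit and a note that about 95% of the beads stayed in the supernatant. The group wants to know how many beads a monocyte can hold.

A bead-binding curve from one suspension can go flat while the cells still have room for two or three times that load. Reading it by magnetometer changes nothing about what happened in the tube. Beads may differ in how many antibodies they carry and which way those face, so the good binders could be gone while the supernatant still looks rich. Waiting longer is unlikely to help much. I need to keep replacing the beads.

First, I will set up five tubes, to receive one to five rounds, each with a million cells in 100 µL of cold PBS with BSA. Each gets 120,000 beads per cell, converted to mass using our product's count per microgram.

A round will be 30 minutes at 4°C, with gentle mixing every 10 minutes. Between rounds I will spin at 300 × g for 10 minutes, throw away the supernatant, resuspend, and add an unused dose.

After each tube's last round, I will wash it twice by centrifugation, recount the cells, and read the moment against known amounts of beads mixed with cells. CD14-negative cells will follow the same schedule, since nonspecific binding builds with time and could pass for extra capacity.

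The number I report will be the level at which another round adds nothing, probably reached around the third. The old fit gets labelled as an apparent plateau at its dose, unless fresh beads fail to raise it, in which case it stands.

The evidence for this approach covers few bead products, and the explanation is unproven. Extra rounds also add dose and time, so I will run a single incubation matched for both.

Finally, I can calculate a rough ceiling as 0.91 × 4R²/r², with cell radius R and bead radius r. Reasonable assumptions move that severalfold, so agreement with it would not show that the surface is full.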